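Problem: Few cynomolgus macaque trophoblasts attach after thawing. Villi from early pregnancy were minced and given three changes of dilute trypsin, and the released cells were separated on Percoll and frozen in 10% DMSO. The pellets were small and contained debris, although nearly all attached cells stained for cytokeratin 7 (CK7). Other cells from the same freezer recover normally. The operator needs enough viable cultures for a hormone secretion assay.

Keep digesting the next placenta through eight rounds, and save each harvest separately. In early rhesus villi, the first three digests can give sparse cells that freeze badly, while rounds 4–8 supply most of the usable trophoblasts. Your best material may likewise be leaving with the discarded tissue.

Work at 37 °C. Give 10 stationary minutes in 0.1% trypsin, another 10 in 0.2%, and then six agitated 30-minute rounds in 0.2%. Bring each supernatant to 10% serum, pellet, filter and separate on 30%/65% Percoll. Plate some of each fraction on collagen and test-freeze some.

After 24 hours, stain CK7, vimentin and nuclei together. Percent purity is 100 × (CK7-positive cells − double-positive cells) / total nuclei. Your earlier stain cannot establish purity, because around half of an early harvest may carry both markers.

Bank fractions that reach 90% and show good yield, attachment and recovery. Do not quit early for fear of stroma, which can remain scarce after Percoll and plating. Wait until yield drops or vimentin-only cells increase. The rhesus evidence is limited, so let this pilot set your cynomolgus cutoff.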